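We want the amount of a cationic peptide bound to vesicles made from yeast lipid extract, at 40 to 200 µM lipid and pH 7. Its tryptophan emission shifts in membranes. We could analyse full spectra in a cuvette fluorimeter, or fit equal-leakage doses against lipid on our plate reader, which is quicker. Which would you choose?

One route senses where molecules are, and the other infers it from what they accomplish. Whenever further events separate arrival from effect, that inference can be skewed without spoiling the fit.

Dye release requires membrane defects as well as binding, which may explain why, on anionic model vesicles, excellent leakage lines can give partition coefficients several times the tryptophan values. The evidence is narrow, so for yeast lipids I only suspect that you would overstate binding. Running both would settle it.

For the amount bound, choose the cuvette, and call any leakage coefficient apparent. Use dye-free vesicles under your assay conditions, excite at 280 nm and subtract matching blanks. Fit free and bound log-normal bands, taking the free band's position, width and calibration from a known peptide solution in buffer. Bound peptide is total minus free. Cover your range of both peptide and lipid, and interpolate, as the coefficient may vary non-monotonically with each.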